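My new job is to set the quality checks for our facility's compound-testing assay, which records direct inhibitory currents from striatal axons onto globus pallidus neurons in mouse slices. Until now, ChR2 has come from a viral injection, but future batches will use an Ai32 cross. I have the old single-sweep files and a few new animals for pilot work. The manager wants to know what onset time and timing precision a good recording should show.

My first impulse is to loosen both limits, but they need separate treatment. Reporter expression can delay the response, probably because axons with less opsin reach threshold later. If that delay repeats on each trial, SD(L + c) = SD(L). So I expect a later latency window with the same tight jitter limit. Keeping the old window could reject good cells, while relaxing jitter could admit badly stimulated ones.

1. I will match conditions between routes. A suitable starting point is a 1 ms wide-field blue flash at about 5 mW/mm² every 30 seconds, at 32–34°C, with ionotropic glutamate and GABA-B receptors blocked. If the archive used different settings, I will need fresh viral controls.
2. I will measure L from flash onset to current onset in each sweep. Each cell's jitter is the standard deviation of those values, which an averaged trace would hide.
3. I will plot L against sweep number, because drift inflates jitter. Shrinking amplitude alone need not mean that timing has changed.
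4. I will estimate the offset from the pilots, comparing per-cell means and standard deviations separately with Mann–Whitney tests and confidence intervals. I expect shifted latencies and overlapping jitter values.
5. I will keep a separate latency reference for each route, even if other properties can be pooled.
6. If a late onset raises doubts about directness, I will compare it with an established monosynaptic connection using Ai32. Matching latency and low jitter would support direct transmission.
7. If jitter rises or failures appear, I will vary light power to test for marginal stimulation and consider polysynaptic recruitment.

The evidence for unchanged jitter is thin and comes from a different pathway. It may not extend to sparse inputs, near-threshold light or other opsins, so the jitter limit stays provisional until my pilots support it.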